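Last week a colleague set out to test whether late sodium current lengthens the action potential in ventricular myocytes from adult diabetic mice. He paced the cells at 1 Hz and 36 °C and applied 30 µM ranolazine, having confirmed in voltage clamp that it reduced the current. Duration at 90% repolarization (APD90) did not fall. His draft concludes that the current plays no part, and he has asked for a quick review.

Repeat the experiment with 10 µM eleclazine, including treated healthy cells, before drawing that conclusion. Ranolazine at 30 µM prolongs mouse APD90 despite blocking late current. It presumably affects other currents, even though IKr is negligible, so its failure to shorten cannot settle the question. The more selective eleclazine shortens APD90 even in wild-type cells, suggesting that basal late current matters. Confirm its block, calculate 100 × (drug − baseline)/baseline for each cell's APD90, and compare with time-matched vehicle. The evidence is limited, so estimate the effect size in a pilot.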